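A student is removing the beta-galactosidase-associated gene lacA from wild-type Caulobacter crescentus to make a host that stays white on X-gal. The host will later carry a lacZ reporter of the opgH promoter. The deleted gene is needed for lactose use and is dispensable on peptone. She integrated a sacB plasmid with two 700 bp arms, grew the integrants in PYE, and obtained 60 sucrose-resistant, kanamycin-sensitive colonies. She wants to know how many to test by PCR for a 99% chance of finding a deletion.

The usual calculation takes the deletion frequency from arm lengths alone, and its flaw is that it assumes both products survive equally well. That can fail for OpgH depletion strains in low-osmolarity PYE, where the remedy is to construct them in M2G with inducer.

Each plasmid-free colony comes from a second crossover. Crossing over in the arm used for integration restores wild type, while the other arm gives the deletion. Equal arms make these events about equally likely. If deletion cells are recovered with relative efficiency s, their share is

f = 0.5s / (0.5s + 0.5) = s / (1 + s).

The chance of no deletion among n independent colonies is (1−f)^n. As s approaches zero, no practical screen is large enough.

Here the lost function is lactose use, and native opgH is untouched, so s should be near 1 and f near 0.5. The usual calculation holds, giving n = ln(0.01)/ln(0.5), which rounds up to seven. She should test eight of her PYE colonies with primers outside the arms and expect about four deletions.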